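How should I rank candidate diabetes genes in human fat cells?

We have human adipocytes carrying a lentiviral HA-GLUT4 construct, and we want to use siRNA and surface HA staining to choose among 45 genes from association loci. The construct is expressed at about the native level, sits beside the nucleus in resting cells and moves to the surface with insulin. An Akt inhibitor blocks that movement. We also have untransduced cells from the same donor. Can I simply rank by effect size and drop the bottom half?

Best answer: Don't drop anything yet. A reporter can pass all those checks and still barely register knockdowns that change native GLUT4, so your bottom half could contain real regulators.

Ideally, rank the genes by staining native surface GLUT4 in the untransduced cells. LM052 is a reasonable antibody to try in human adipocytes, provided GLUT4 knockdown reduces its signal.

If you need HA, first deplete about ten known regulators, including RAB10, STX16 and TRARG1, equally in both cell populations. At zero, submaximal and maximal insulin, measure surface HA in transduced cells, native surface GLUT4 in untransduced cells, and surface transferrin receptor in both. Divide each signal by its matching non-targeting control, then regress transduced responses on untransduced responses for each cargo.

You want a slope near one, with scatter explained by replicate noise. If transferrin receptor agrees but the GLUT4 slope is flat, suspect the reporter. If both are flat, check transfection and noise.

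The evidence comes from one construct in mouse cells, so yours may pass. Either way, retest important negatives in untransduced cells.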